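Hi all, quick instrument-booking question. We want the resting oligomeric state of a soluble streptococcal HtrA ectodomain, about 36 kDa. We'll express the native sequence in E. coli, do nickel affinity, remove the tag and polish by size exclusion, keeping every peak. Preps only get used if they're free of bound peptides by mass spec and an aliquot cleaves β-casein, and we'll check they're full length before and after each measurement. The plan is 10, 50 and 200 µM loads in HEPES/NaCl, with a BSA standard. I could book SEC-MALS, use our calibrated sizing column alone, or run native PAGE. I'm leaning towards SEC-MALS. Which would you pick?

A calibrated column gives you a mass only if your protein resembles the standards in shape and in how little it sticks to the resin. An HtrA ectodomain has a protease domain with a flexibly attached PDZ domain, so an extended monomer could elute like something considerably heavier, and an exchanging monomer and trimer could pass for a dimer. Native PAGE adds differences in charge and takes the protein out of your chosen buffer.

Light scattering avoids those comparisons because it gets mass from scattering and concentration at each point in the peak. BSA serves to normalise and align the detectors, so its different shape does not matter. Unmodified soluble proteins have very similar refractive index increments, and your E. coli product in HEPES/NaCl has no glycan or detergent to upset that. Telling 36 kDa from 108 or 216 kDa is well within the method's reach.

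The other question is whether the protein in the tube represents the resting enzyme. An active HtrA can digest itself, and bound fragments or copurified peptides can promote larger assemblies. You already exclude peptide-bearing preps and confirm full length on both sides of each measurement, which would catch appreciable digestion at the top concentration. I therefore see no need for a catalytic mutant. Casein cleavage argues against a dead prep, and using a separate aliquot keeps substrate out of the measured sample. Keeping every peak also means you have not selected an oligomer during purification.

Your loads correspond to about 0.36, 1.8 and 7.2 mg/mL. The lowest will be the noisiest, but should be workable with an ordinary analytical injection. The column will dilute them and could dissociate a weak complex, yet the twentyfold series is well suited to showing that as a mass that rises with load, and the instrument reports the concentration actually eluting. A constant mass would support one state over that range, while a rising one would indicate self-association.

I'd book the SEC-MALS and run it as you have planned.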